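Can a test distinguish "cannot" from "takes longer"?

Veterinary laboratories sort *Campylobacter fetus* isolates using paper that blackens with hydrogen sulfide. Some producers need five days to mark the paper, so the customary reading on day three puts them among the non-producers.

Biochemists test whether an inhibitor binds permanently by diluting it and watching for enzyme activity to return. Certain inhibitors let go after an hour's contact but not after twelve, probably because a lasting bond develops gradually. Each test, stopped early, denies a capacity that is really there.

**Exercise**

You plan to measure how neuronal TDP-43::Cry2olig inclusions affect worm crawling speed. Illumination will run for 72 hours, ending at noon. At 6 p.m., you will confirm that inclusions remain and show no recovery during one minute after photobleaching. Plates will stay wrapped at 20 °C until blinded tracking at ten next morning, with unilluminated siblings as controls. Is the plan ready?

**Solution**

The final check is short and early, so it cannot separate a permanent state from a slowly fading one. The unrecovered spot is equivalent to the unmarked paper or the one-hour dilution, and the overlooked capacity is the ability to dissolve. With a six-hour half-life, only about 0.2% of the material would leave during your minute. By tracking time, 22 hours after lights-off, you could be measuring recovery or leftover damage and attributing it to inclusions still present.

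These inclusions can pass exactly your six-hour check and then dissolve at roughly twelve hours, with fluorescence eventually concentrated in nuclei again. Since laboratories obtain mixed results, measure their lifetime yourself. Count along 20 micrometers of neurite in separate cohorts at 0, 1, 6, 12, 16 and 24 hours, subtracting counts from age-matched unilluminated animals. Unlike the two tests above, your assay needs to move earlier. For now, track between noon and 6 p.m., imaging siblings alongside.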